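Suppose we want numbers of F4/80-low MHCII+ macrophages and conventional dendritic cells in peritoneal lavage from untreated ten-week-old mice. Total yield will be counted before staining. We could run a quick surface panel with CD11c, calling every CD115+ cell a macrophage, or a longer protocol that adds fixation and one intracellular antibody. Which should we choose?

Losing cells in the extra washes is the obvious concern, but totals come from the count made beforehand.

More troubling is that the quick route lets one marker decide identity. A marker earns its reputation among a limited range of cells, and elsewhere others may share it and be counted along with them. In worms, a promoter trusted as neuronal can switch on in the ageing gut, so neurons may get credit for an intestinal effect.

Here CD115 is the trusted label, and apparent dendritic cells carry it too. The quick panel would inflate the macrophage count and reduce the dendritic cell count by the same number.

Choose the longer protocol, and make the antibody anti-RELMα. The CD115+ CD11c+ subset is a mixture that neither CD64 nor CD206 resolves. Stain the surface cold, then fix, permeabilise and stain for RELMα, setting the threshold with an identically processed tube lacking that antibody. Count CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as dendritic cells. In each mouse, add the RELMα+ double-positive cells to the former and the RELMα− ones to the latter.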